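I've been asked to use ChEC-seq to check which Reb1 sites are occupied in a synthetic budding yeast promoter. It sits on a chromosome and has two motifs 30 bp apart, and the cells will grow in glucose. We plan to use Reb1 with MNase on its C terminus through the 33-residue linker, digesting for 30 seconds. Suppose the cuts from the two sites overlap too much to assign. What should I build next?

My first thought is a shorter linker, but that adjusts only one part of the connection between tool and target. Anything tethered has a range set by where it is fastened and by all the slack along the way. If the carrier supplies plenty of slack, trimming the tether hardly registers. If the carrier holds the fastening far off, trimming may leave the tool stranded.

Here the fastening is Reb1's terminus, and the protein's own chain counts toward the slack. Reb1 cuts essentially the same with 8 residues as with 33, so I'd spend a strain and a sequencing run getting my overlap back. I might then decide that the sites can't be separated. Nor is it a harmless habit, since C-terminally tagged Rap1 loses detectable cutting with 8, probably because it can't reach.

So I'll keep the long linker and move MNase to the N terminus. For Reb1, changing ends switches between one-sided and symmetric cutting. That is a fact about this protein, and it doesn't promise that my pair will resolve. I'll confirm calcium-dependent cutting, sample from 10 to 60 seconds, and subtract equally normalised free MNase counts. For each fusion I'll average isolated, identically oriented genomic motifs to learn what one site looks like. Then I'll mutate each promoter motif in turn and see which cuts go with it.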